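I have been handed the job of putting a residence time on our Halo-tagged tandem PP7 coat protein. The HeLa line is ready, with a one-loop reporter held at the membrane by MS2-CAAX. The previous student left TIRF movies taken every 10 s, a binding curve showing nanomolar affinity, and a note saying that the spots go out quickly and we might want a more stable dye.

I doubt the dye is responsible. In cells this protein can leave within seconds despite its affinity, and the loop keeps refilling, so those movies cannot follow one molecule. I need about 1 nM ligand and 100 ms exposures every 0.3 s, and I will fit on times with minimal gap bridging. If dwell barely responds to laser power but shortens with a weaker loop, loss from visible RNA is dissociation. I will score tethering separately, with fuller labelling, as any visit of at least 8 s within 5 min.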